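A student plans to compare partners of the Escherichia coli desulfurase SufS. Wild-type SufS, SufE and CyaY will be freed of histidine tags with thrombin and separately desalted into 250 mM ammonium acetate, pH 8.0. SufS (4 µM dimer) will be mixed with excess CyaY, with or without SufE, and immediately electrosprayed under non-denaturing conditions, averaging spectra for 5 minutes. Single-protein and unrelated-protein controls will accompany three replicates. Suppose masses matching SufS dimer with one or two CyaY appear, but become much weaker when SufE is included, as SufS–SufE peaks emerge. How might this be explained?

I first want to know whether the SufS–CyaY peaks reflect binding in solution. An excess of a small protein can produce adducts as electrospray droplets dry, giving just such a series of one and two copies. The unrelated-protein control addresses this at matched concentration, though. Droplet adducts would also be fairly indifferent to SufE, so I would expect them to persist and to appear on the SufS–SufE complexes too.

Could the proteins instead be joined by disulfides? They contain cysteines, pH 8.0 permits oxidation, and the loss of two hydrogens would be invisible at this mass. However, they are desalted separately and meet only at micromolar concentrations for a few minutes, with no added oxidant. The catalytic cysteine of SufS is also fairly sheltered. Cross-linking would have to be unusually fast to account for substantial peaks, and oxidation beforehand would mainly give homodimers or internal disulfides, with any new dimers visible in the single-protein spectra. I consider this unlikely.

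Adding SufE might also suppress ionisation. General suppression would dim the other species as well, whereas here SufS is still detected and turns up in new complexes. Expressing the CyaY-bound peaks as a fraction of all SufS-containing signal will separate that redistribution from an overall loss of intensity.

The likeliest explanation is therefore that CyaY binds noncovalently to SufS, up to one per subunit, and that SufE competes with it. SufE, the physiological sulfur acceptor, occupies SufS and leaves less available for CyaY. If it does so while CyaY remains in excess, it is probably the tighter partner. Overlapping binding surfaces near the active site are the simplest interpretation, although SufE could also favour a SufS conformation that binds CyaY poorly. These spectra support competition without locating the site or showing that CyaY partners SufS in cells.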